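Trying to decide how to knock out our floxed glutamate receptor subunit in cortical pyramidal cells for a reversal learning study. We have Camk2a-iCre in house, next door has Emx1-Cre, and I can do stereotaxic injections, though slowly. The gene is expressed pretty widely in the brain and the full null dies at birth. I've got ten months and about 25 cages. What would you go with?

I'd inject a Camk2a promoter AAV-Cre into homozygous floxed adults, targeting orbitofrontal cortex unless your hypothesis points elsewhere. Neither driver is confined to neocortex. Camk2a-iCre generally also hits hippocampus, amygdala and striatal projection neurons, a serious confound for reversal learning. If yours is the BAC line, expect it to reach most striatal cholinergic interneurons too, which themselves contribute to behavioral flexibility. Emx1-Cre largely spares striatal neurons, but deletes embryonically in cortex and hippocampus, including glia, so any phenotype could be developmental.

The virus also fits your time and cages. Either driver takes two crosses plus maturation, roughly seven to eight months if you're starting from scratch, and only a quarter of the second generation are knockouts. With homozygous floxed breeders, every pup is usable. Even at two or three surgeries a day, 36 mice take about three weeks.

Set up breeders now and pilot four to six animals. Start with AAV5 or AAV8 carrying Cre and a fluorophore, about 300 nl per side at 100 nl per minute, and a titer in the low 10^12 vg/ml range. Try a dilution too, since excess Cre is toxic and the short promoter can leak into interneurons. Leave the needle in for five to ten minutes to limit backflow. At four weeks, check spread, subunit loss, NeuN and overlap with GABA markers.

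For the study, inject 16 to 18 per group to allow for misses, giving floxed littermates the fluorophore alone. Add a small group of wild types given Cre if space allows. Run balanced batches, wait four to six weeks for receptor turnover, and measure initial discrimination as well as reversal. Set your placement criteria before unblinding.

Emx1-Cre is the better choice if you need the whole cortex and can accept a developmental knockout. I'd give that cross three or four cages now as a fallback, checking pup survival and germline deletion. I'd use your Camk2a-iCre only if a broad claim about forebrain neurons would be enough.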